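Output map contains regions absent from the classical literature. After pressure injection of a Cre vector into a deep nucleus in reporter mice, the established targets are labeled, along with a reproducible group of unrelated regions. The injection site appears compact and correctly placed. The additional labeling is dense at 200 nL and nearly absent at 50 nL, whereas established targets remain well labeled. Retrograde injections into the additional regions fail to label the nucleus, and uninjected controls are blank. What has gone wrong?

Most likely, the 200 nL injection delivers Cre to neurons outside your nucleus, and you are seeing their projections too. The volume dependence and negative retrograde results both argue against direct outputs. A trace of Cre switches the reporter on fully and permanently, so the effective injection can be much larger than the core seen with a vector tag or Cre staining.

There are three routes worth considering:

1. Virus spread into neighboring tissue, up the pipette track, or possibly along an adjoining fiber tract, since fluid tends to follow white matter. This is my first bet, and it can recur in every animal despite a compact core. Cerebellar nuclear injections, for example, can infect parabrachial neurons, probably via the superior cerebellar peduncle, and so label the amygdala. Look for cell bodies just beyond the boundary and along both paths. Use 50 nL or less at 10 to 20 nL/min, aim away from the fiber tract, wait ten minutes before withdrawing, and change the approach angle if the pipette track is labeled.

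2. The vector crossed synapses, labeling neurons in the true targets and their onward axons. This becomes a strong contender with high-titer AAV1, and it predicts cell bodies within established targets. Dilute about tenfold or switch to a serotype such as AAV5.

3. Neurons projecting to the nucleus took up the vector retrogradely, filling their collaterals elsewhere. This predicts cell bodies in known input regions, and it also improves with a lower dose or different capsid.

The quickest test uses sections you already have. Map every reporter-positive cell body at both volumes, using short exposures near the injection, and look for the population present mainly at 200 nL. A vector tag or Cre stain as bright as the core suggests direct infection rather than transsynaptic labeling. Then see where your retrograde injections did label neurons. A structure appearing in both sets is your likely source, and a deliberate 50 nL injection there should reproduce the extra pattern.

Build the map from the 50 nL cases, checking them for the same leak and leaving out the additional regions. If doubt remains, coinject dilute Cre vector with a Cre-dependent fluorescent AAV in wild-type mice. Labeling then requires both viruses in one cell, which largely confines it to neurons at the injection site.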